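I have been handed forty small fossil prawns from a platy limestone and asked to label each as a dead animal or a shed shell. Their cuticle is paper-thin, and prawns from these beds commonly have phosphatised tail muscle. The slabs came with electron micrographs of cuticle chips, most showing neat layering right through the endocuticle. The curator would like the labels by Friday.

My first thought is to call the layered ones carcasses, since decapods resorb inner cuticle before shedding. But that rule comes from thick-shelled lobsters. A thin prawn moult can keep even its finest inner laminae, so these images don't justify so much as "probable carcass".

What I need is muscle, which leaves with the moulting animal. I'll first confirm that comparable prawns from these exact beds routinely preserve it, because otherwise emptiness means nothing. Then I'll search every body under visible and 365 nm ultraviolet light. Cuticle glows too, so for apparently empty bodies I'll compare emission spectra from several spots with local muscle and cuticle.

I should also look for a missing carapace with the sternum, limbs and pleon still joined. Exposed corpses can lose carapaces as well, so I need evidence of quiet water and rapid covering.

Muscle will mean "carcass". Its verified absence in a well-exposed body will mean "moult", most confidently with selective carapace loss. Everything else stays "indeterminate", and each label will state its evidence.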